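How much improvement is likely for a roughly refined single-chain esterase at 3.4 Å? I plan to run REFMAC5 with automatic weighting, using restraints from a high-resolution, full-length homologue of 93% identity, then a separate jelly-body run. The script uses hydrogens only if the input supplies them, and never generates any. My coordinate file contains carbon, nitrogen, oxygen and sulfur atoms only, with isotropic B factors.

People often worry that the homologue is too distant, but 93% identity over the full length is ample.

The line that catches my eye permits an extra component without extra parameters. Such components can still affect a fit, and riding hydrogens in REFMAC5 at worse than 3 Å usually put about half a point on R free. Whatever the unknown cause is, it requires hydrogens to be in the calculation. Your file supplies none and your script builds none, so there is no penalty to allow for.

Expect R free to drop by roughly 2–3 points, with better Ramachandran statistics. Run the script as written, with automatic weighting, 40 cycles under homologue restraints, and then 20 under jelly-body restraints at sigma 0.01.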